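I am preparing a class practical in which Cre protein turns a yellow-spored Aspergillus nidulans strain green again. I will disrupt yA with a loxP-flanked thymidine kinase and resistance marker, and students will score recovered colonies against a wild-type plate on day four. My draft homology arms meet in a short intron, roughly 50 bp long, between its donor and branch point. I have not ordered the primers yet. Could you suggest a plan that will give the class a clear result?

Redraw the arms to meet about 7 bp before the confirmed start codon, keeping every native base. The cassette should still prevent green colour, and the loxP left after excision is likely to matter little, provided it adds no start codon. In your intron, that leftover could delay and weaken pigmentation despite untouched splice signals, so students would score successes as failures. Labs report mixed outcomes, so rehearse with PCR-verified excisants beside the parent and wild type, and let their colour development set the scoring day.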